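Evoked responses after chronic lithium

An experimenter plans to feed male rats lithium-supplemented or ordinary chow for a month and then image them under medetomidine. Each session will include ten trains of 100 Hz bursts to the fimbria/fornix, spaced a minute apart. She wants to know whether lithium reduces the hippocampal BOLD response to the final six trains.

Averaging each group outright can mistake an uneven mix of sessions for a lithium effect. In this preparation, first hippocampal responses are either brief or prolonged, and prolonged sessions have larger late responses.

Overlay baseline-normalized traces from the stimulated dorsal hippocampus. Blind to diet, classify each by whether it recovers before train two, and report counts per group. If both classes occur, pool only where their late responses closely match in controls. Otherwise compare diets within one class. Because that restriction is of unproven benefit and can introduce bias, present the pooled result alongside.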